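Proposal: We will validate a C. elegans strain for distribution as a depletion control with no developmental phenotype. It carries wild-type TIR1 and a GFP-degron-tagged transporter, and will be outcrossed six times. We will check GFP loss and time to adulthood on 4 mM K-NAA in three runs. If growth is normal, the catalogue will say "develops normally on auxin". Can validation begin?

Review: Background mutations are the customary concern with a reference strain, and six outcrosses deal reasonably with them.

The label, though, makes a promise about a class of compounds after a test of one. Substances sharing a molecular target may still differ in their consequences, so finding one harmless doesn't clear the rest.

Here K-NAA would be certifying the strain for laboratories that use IAA. Should their control larvae arrest, they could blame toxic plates and discard sound experiments, when the transporter was needed all along.

A tagged strain can indeed reach adulthood on K-NAA yet arrest on IAA. The cause is unknown, neither auxin is uniformly more potent, and equally good GFP clearance is no assurance of equal phenotypes.

Expand each run to separate plates of 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium, with the TIR1-only parent on each. Follow at least 100 synchronized animals per condition through day four, and examine their gonads, which can be abnormal without arrest. Release the strain with that label only after confirming depletion and normal development on both auxins.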